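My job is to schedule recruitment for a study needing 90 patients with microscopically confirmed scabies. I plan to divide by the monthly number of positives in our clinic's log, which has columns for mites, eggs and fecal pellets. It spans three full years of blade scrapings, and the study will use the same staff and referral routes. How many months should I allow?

Seasonal swings would be most people's worry, but three full years let me average over them.

What bothers me is that my rate comes through a filter that passes only certain forms of the evidence. Such filters give low totals without any sign of failure. I remember that RNA–DNA hybrids are undercounted when defined by what the enzyme RNase H digests, because some resist it, probably through a very stable fold.

My equivalents are sliced mites and hatched shells. If readers dismiss them, I will budget too many months and turn away eligible patients.

Fragments often appear on slides with no intact mite or egg, and could account for up to a third of positives. That figure comes from one centre, so I can't use it as a multiplier. I'll ask how our readers handle pieces. Unless they reliably count them, I'll pilot separate columns for mite legs, mouthparts or body pieces, and for split or partial shells, with reference images and a second reading of slivers. I'll then set the schedule from the rate with all five categories.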